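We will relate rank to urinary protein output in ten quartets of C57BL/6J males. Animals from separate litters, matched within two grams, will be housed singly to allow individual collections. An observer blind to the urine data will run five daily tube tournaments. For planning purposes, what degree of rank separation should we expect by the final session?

Blinding takes care of observer bias, the usual objection. My reservation is that one short assay must both generate the social structure and record it. When participants have no other experience of each other, scores can spread apart without any durable order, as even random wins do.

You may thus see apparent separation on day five that rearranges on day six, and wrongly find urinary protein unrelated to status. Isolated strangers can go on reversing for about a week, probably because tube bouts involve too little territorial exchange. Other groups' experience is mixed, so estimate this in your colony.

I would budget for no settled ranks from the present schedule. Add about six days in which every male intrudes once on each of his three rivals for 30 to 60 minutes. Score defensiveness relative to the opponent, which predicts low rank where attacks and weight fail to. Extend the tournaments to at least seven days of two round robins, and collect urine once stability beats chance and the order has lasted four round robins.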